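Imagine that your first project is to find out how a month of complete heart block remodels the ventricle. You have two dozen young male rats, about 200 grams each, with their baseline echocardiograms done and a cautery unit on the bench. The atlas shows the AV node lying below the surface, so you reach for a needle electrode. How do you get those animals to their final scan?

Put the needle down. Once powered, it welds itself to the muscle, and withdrawing it opens a wound that often kills. You can get enduring block without going in at all. Touch a polished, blunt tip, about 0.8 millimeters wide, to the myocardium between the aorta and the fat pad beside its root, and coagulate at 20 watts for five seconds. Width matters, because two millimeters will usually hit the aorta and cause a fatal bleed. Not every lab finds the same, so check four-week block in a few animals before committing the rest.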